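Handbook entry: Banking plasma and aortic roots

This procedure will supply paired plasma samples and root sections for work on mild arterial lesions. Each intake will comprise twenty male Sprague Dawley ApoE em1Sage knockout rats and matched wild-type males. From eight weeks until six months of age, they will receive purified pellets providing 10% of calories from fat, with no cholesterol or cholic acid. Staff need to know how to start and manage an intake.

1. Enroll the entire intake together. Young males of this knockout line die within about two weeks when fed a Paigen diet of 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. Labs differ in that result, so users of that feed check survival locally. The pellets specified here are a normal diet, which avoids those deaths and requires no survival pilot.

2. Record starting weights and house both genotypes alike, so that husbandry does not distort the comparison.

3. Follow the ordinary approved welfare schedule, because this feed calls for nothing additional.

4. Draw blood at a consistent time of day and under the same feeding conditions, since recent meals affect plasma lipids. Expect high lipids in the knockouts.

5. Direct histology at the aortic root. Six-month-old knockouts on normal diet have mild lesions there, with no obvious plaque along the aorta.

6. Collect both genotypes at six months so that ages match, and bank each root with its plasma sample.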